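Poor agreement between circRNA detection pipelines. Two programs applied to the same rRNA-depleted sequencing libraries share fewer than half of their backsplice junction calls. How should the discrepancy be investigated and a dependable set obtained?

Overlap below half is common for unfiltered calls, and most of the disagreement usually comes from junctions with only one or two reads. First, though, rule out a bookkeeping mismatch. Use the same genome build, annotation and chromosome names, and convert both outputs to one coordinate and strand convention. CIRI2 reports one-based starts, for example, whereas CIRCexplorer2 uses zero-based starts. If allowing a two-base tolerance sharply improves the overlap, inspect the offsets and correct them.

Next, plot agreement at minimum counts of two, five and ten junction reads. If it climbs steeply, the difference is mainly sensitivity near the detection limit. For well-supported calls unique to one program, inspect about twenty and trace what the other did with those reads. Some tools require annotated exon boundaries or canonical splice signals, and aligners differ in minimum anchor length and handling of multimapping reads. Calls in repeats, paralogues or tandem duplications deserve particular suspicion.

For a dependable set, I would keep junctions found by both programs, with at least two distinct supporting fragments in each of two or more biological replicates, and use five or more for candidates worth bench work. Pool the candidates and requantify them consistently in every library, using CIRIquant or realignment to reconstructed junctions with at least 10 to 15 bases matched on each side. Keep strong single-program calls as a second tier, because intersection loses real circles. If completeness matters, add a third caller with a different aligner and accept two of three. Presence in circAtlas or circBase is supportive, but not proof.

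Agreement cannot exclude shared artefacts such as template switching during reverse transcription. Test about twenty candidates across abundance levels and both tiers with divergent primers, Sanger sequencing and RNase R versus mock treatment, including circHIPK3 and a linear mRNA as controls for human samples. Some real circles are RNase R sensitive, so use a northern blot for any on which a major conclusion rests.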